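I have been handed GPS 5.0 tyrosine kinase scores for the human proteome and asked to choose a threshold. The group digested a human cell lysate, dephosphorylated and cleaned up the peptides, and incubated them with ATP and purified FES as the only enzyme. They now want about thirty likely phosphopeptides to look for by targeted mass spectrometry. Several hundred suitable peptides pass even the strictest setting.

My instinct is to use the 4% false-positive rate and take the best scores. Is there any reason not to?

There would be if I had to work out which of several kinases produced a signal, as in enrichment analysis of living cells. GPS tyrosine substrate sets overlap more as the rate tightens from 15% to 4%, even between distant relatives, possibly because their top scores favour the same well-studied sites. For that job I would compare shared sites divided by total distinct sites for every kinase pair at each threshold, and check for study bias before choosing.

But FES is the only enzyme in this tube. A peptide that also scores well for ABL1 creates no ambiguity, because there is no ABL1 to phosphorylate it. I have no kinases to tell apart, and just need to spend thirty assay slots on good candidates.

I will use 4%, rank the passing peptides by FES score, and send the top thirty. The usual no-kinase control will reveal any phosphate left over from the lysate.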